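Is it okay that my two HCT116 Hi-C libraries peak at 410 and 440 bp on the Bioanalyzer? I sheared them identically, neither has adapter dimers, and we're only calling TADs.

Yes, that's fine. Both peaks are in the usual range for Hi-C libraries, and a 30 bp difference is ordinary variation from shearing and bead cleanup. It won't affect TAD calls, which use bins of tens of kilobases.

When pooling, calculate each library's molarity from its average fragment size across the smear and its Qubit or qPCR measurement, then sequence them together.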